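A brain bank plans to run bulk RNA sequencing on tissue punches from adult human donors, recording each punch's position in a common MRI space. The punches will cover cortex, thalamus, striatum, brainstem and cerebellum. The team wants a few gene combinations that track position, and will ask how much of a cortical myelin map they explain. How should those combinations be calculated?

Each punch yields a row of expression values and a row of three coordinates. Stack and center these to get matrices X and Y. Partial least squares (PLS) seeks gene weights whose scores covary with position, and its first weight vector is the leading left singular vector of XᵀY.

Every punch also belongs to a structure, so this matrix splits into two parts:

XᵀY = Σ Wₛ + Σ nₛ dₛ eₛᵀ

Here Wₛ is the expression-by-coordinate cross-product centered within structure s, nₛ is its number of punches, and dₛ and eₛ are the departures of its mean expression and mean position from the overall means.

Keeping only cortex looks sensible for a cortical target, but it leaves just the cortical W. All the other terms disappear, so the weights change, and the scores of the cortical punches change with them.

The algebra does not say which weights are more useful. In the adult human Allen atlas, whole-brain weights explain cortical myelination, aerobic glycolysis and the first principal component of expression better than cortex-only weights do. That advantage is not established for a separate sequencing collection, so here the calculation needs both versions.

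1. Process the expression data identically for both fits.
2. Fit a three-component PLS to all punches, with expression as predictors and coordinates as responses. The myelin map plays no part yet.
3. Compute every punch's expression score on each component, and then keep the cortical scores.
4. Fit a second three-component PLS to cortical punches alone, and compute its scores.
5. Interpolate both sets onto the cortical surface, and average the scores and the myelin map within the same parcels.
6. For each fit, regress myelin on the three gradients together, and calculate R² = 1 − (residual sum of squares / total sum of squares).

Carry forward the gradients that explain more of the variance in myelin.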